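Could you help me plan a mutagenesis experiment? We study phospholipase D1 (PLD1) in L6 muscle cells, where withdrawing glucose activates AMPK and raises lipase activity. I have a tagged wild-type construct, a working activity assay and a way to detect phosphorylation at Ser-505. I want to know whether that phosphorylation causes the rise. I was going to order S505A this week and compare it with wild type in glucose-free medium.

Low activity from S505A in starved cells could look like proof that phosphorylation matters when the enzyme is simply dead. Alanine at this position reportedly abolishes basal lipase activity, and a dead enzyme cannot respond to anything. Order S505Q, since glutamine removes the site while reportedly preserving resting function. The evidence is thin, so confirm this in your cells.

1. In normal glucose, assay cells carrying mutant (M), wild type (W) or empty vector (V), with the two proteins equally expressed.
2. Calculate (M − V)/(W − V). Continue only if it is near one, judged against replicate variation.
3. Assay both proteins with and without glucose, and report absolute activities alongside fold changes.
4. Confirm that AMPK still activates and that phosphorylation of the mutant falls.
5. Include catalytically inactive PLD1 to show what total loss looks like, and S505E as a possible phosphorylation mimic.

Normal resting activity with a lost rise supports your hypothesis. If you move to an untested serine, build both alanine and glutamine, and let basal activity decide between them.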